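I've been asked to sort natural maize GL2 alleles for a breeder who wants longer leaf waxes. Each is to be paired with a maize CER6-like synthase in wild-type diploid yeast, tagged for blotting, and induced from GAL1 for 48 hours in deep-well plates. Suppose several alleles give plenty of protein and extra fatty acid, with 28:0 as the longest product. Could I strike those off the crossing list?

I would be discarding candidates for something they failed to do in one standard assay. That is fair only if a good candidate would succeed there. When the conditions impose a limit of their own, capable and incapable versions stop at the same place, and the limit gets blamed on the genes.

My stopping place, 28:0, is where yeast stops anyway. It is also where functional maize pairs stop after two days of galactose induction, even while roughly doubling the amount. I could therefore throw out exactly the alleles the breeder wants. A strong band would be no protection, since it shows only that protein is present.

The same maize proteins can look like boosters of quantity under GAL1 and yet make 30:0 under GPD. Whether promoter, sugar or time is responsible is unknown, so I'll change all three. Both genes will go behind GPD on high-copy plasmids, with 72 hours in selective glucose at 30°C, in the same diploid. Every plate will carry empty vector, the single genes and the reference GL2 pair, which should give 30:0. Alleles that still fall short will be retested in a second diploid, and I'll check the waxes of those maize lines before striking any off.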